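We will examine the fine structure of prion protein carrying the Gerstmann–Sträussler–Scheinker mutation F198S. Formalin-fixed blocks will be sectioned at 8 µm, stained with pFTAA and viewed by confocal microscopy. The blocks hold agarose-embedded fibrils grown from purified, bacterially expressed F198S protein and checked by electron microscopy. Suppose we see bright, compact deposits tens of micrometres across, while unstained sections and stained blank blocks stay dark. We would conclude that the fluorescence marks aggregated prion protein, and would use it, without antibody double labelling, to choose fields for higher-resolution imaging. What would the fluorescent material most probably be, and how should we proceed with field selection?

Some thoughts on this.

The dye pFTAA recognises amyloid structure rather than a particular protein, so its specificity depends on what else is present. In brain from an F198S patient, that would matter because tau pathology accompanies the prion plaques and also binds the dye. These blocks, however, contain purified recombinant protein in agarose, with fibrils confirmed by electron microscopy. There is no source of tau, amyloid beta or lipofuscin.

Bacterial contaminants are the next candidate. A deposit 20 µm across occupies about 4,000 cubic micrometres and, even at a tenth protein by volume, holds roughly half a nanogram, or around ten billion molecules. Trace impurities are very unlikely to build many such objects in preference to the abundant protein already known to form fibrils. The size itself is unsurprising, since fibrils readily clump during growth, pelleting and embedding.

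Fluorescence induced by formalin should appear in the unstained sections, which are dark. Dye precipitation or retention by agarose should appear in the stained blanks, which are also dark. Antibody labelling would therefore have no serious alternative identity to resolve. Choosing bright deposits will favour larger clumps, and confocal resolution of roughly 200 nm will show bundles rather than individual fibrils, but neither point undermines using the signal to locate material.

The fluorescent deposits are, with high confidence, clusters of aggregated F198S prion protein fibrils. Select fields by pFTAA fluorescence and move on to higher-resolution imaging as intended, without antibody double labelling.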